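Burn the polymer off silver nanoparticles, weigh what remains, and you might think you have weighed silver. Depending on the recipe, you may also have weighed borate, a by-product that withstands both washing and heat. Doses calculated from that residue will fall short.

Biologists risk a similar slip when they convert acid output into a cell's maximum capacity to break down sugar. Some apparent output persists with no sugar supplied, probably reflecting a measurement overestimate or acid of unknown origin. In each case, a sum is mistaken for one of its parts.

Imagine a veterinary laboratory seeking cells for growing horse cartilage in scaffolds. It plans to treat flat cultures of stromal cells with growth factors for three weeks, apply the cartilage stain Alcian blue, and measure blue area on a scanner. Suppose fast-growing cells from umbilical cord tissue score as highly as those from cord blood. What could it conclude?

The scanner, too, adds up everything that responds, so any unwanted contributor enlarges the answer. Its silver is the matrix, the material that cells lay down around themselves to make cartilage. Its borate, or unexplained acid, is dye held in the cells. Reading the tie as equal promise could commit a month of culture to the wrong source.

The laboratory could conclude only that both cultures stain. Cells that make little cartilage in three dimensions can colour about as strongly as good ones, with the blue confined to their interiors. It should first inspect coded wells under a microscope, using phase contrast to reveal cell boundaries, and count only blue that spreads between and beyond them. A line from either tissue qualifies when that staining consistently exceeds its untreated control.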